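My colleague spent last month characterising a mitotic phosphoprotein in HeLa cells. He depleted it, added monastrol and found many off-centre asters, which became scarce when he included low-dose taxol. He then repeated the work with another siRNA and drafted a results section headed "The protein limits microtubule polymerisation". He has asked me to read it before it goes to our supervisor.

The heading could be backwards. Cells lacking a protein that builds microtubules can show this very phenotype, including the rescue, and the second siRNA only strengthens specificity. For now, he should write "The protein influences spindle microtubule dynamics".

To go further, he should compare spindle regrowth after cold exposure in depleted and control cells, then assay the purified protein for polymerising and stabilising activity. If those agree, they determine the heading. Not every lab sees this reversal, so he should check whether it applies to his protein before adopting either interpretation.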